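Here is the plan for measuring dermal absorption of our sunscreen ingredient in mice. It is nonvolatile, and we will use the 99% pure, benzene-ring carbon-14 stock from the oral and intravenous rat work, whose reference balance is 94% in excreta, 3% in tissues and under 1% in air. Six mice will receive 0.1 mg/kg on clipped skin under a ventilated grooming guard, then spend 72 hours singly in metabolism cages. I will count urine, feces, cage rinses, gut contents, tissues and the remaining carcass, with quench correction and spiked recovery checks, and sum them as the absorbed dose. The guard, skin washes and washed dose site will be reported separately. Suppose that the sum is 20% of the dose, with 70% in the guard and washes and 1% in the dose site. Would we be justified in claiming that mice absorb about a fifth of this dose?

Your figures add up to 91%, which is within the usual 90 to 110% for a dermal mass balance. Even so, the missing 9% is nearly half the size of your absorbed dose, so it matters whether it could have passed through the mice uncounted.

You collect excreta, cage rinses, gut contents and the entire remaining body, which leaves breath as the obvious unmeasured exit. Can the rat balance close that exit? It describes oral and intravenous doses in rats, and you are changing both species and route. Textbook metabolism would suggest that a ring label stays out of carbon dioxide anyway. The reason to distrust that expectation is empirical: with a ring-labelled compound that barely appears in rat breath, dermally dosed mice can lose about as much label in air as in urine. Why is unsettled, and it may not hold for your ingredient, but only collecting the air will tell you.

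So I would not claim about a fifth from this design. The 20% would be a lower bound, and the same counts would fit absorption of nearly 30%.

Run the mice in sealed, flow-through chambers for the full 72 hours, with two chilled isopropanol traps for volatile organics followed by two chilled 1 N sodium hydroxide traps for carbon dioxide. Replace them at 4, 8, 12 and 24 hours and then daily, and count exhaled label as absorbed. If the traps hold next to nothing and the sum is still 20%, your wording will be justified.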